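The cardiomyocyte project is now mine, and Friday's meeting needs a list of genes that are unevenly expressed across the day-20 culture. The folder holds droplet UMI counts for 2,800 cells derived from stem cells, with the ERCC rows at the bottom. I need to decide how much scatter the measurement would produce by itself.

Fitting those ERCCs is tempting, but they can be much noisier in droplets than endogenous genes, so I would risk losing abundant hits. I'll exclude them and use Poisson noise adjusted for depth. With gene counts k_i, endogenous totals N_i and n cells, I need M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). My baseline is V = M, with nothing fitted, and I'll judge V/M against Poisson(N_i × M) simulations. Reports from other groups are mixed, so I'll first make sure our weakly expressed genes score near one.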